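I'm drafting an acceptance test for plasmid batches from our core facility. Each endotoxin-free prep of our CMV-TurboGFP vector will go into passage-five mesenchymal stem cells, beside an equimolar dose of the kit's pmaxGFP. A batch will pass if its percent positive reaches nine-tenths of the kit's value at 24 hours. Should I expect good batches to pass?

Your standard differs from your samples in more than quality, and that difference can enter the result. Anything that independently boosts a score makes its owner look better at the thing being tested. In attention research, for instance, distractible people seem especially good at learning to ignore distractions, partly because they have more room to improve.

For you, the boost is light per cell. Faint expressers sink into autofluorescence, so a clean batch encoding a fainter protein may fail, and you would throw away good DNA.

Expect the test to lean that way. Substituting TurboGFP for pmaxGFP's own closely related GFP reduces both intensity and the percentage scored positive. Stable aggregates may explain the original's advantage, but that is unproven, and I can't give you a discount to apply.

Make a reference with the identical reporter by cloning your TurboGFP, translation start context included, into the kit backbone in place of its GFP. Compare trusted preps of this and your vector at equimolar doses on several days, and set your pass mark from their within-day ratio.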